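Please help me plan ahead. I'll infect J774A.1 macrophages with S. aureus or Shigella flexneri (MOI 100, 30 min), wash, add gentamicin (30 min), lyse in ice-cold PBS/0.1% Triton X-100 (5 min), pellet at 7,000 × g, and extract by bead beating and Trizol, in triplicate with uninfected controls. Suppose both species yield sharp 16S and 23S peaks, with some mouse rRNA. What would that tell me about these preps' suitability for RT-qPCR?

If I imagine the RT-qPCR going wrong despite good traces, I have to look for something that changed the bacteria before extraction while sparing their rRNA. The Triton step is the first candidate, since uninfected controls can't show whether it damaged or selectively lost bacteria. It would have to rupture a substantial share of them within five minutes on ice. However, Shigella's outer membrane resists mild nonionic detergent, and S. aureus, with its thick wall, tolerates this brief exposure well. Triton at 0.1% is routinely used to release live bacteria for colony counts. RNA from ruptured cells would also mostly be degraded or left in the supernatant, so sharp bacterial peaks from the pellet fit with recovery of intact cells. I think this failure is unlikely.

Next I consider whether messenger RNA could change during harvesting while the more stable rRNA stays sharp. That would matter with a long, warm separation, but ice-cold lysis greatly slows both transcription and decay. With a prompt, chilled spin, I would expect little effect, except perhaps on unusually labile transcripts.

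Finally, the mouse rRNA tells me that some host material came down with the bacteria. It would have to swamp the bacterial RNA to compromise detection with specific primers, and distinct 16S and 23S peaks argue against that. It does mean that total RNA mass overstates the bacterial input, so I would normalise to stable bacterial reference transcripts.

I would read the result as good evidence that the method recovers intact bacterial RNA from both species and that the preps are suitable for RT-qPCR. I would go ahead with the usual DNase treatment and no-RT controls, since rRNA peaks don't report on genomic DNA, and use the uninfected samples to confirm that the primers don't amplify mouse material.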